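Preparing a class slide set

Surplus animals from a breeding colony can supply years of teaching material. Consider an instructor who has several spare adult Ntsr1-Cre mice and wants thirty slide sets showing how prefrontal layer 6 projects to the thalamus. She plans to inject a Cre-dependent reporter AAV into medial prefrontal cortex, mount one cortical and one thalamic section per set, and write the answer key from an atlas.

A Cre line that marks one layer in one cortical area can mark another elsewhere. Ntsr1-Cre is confined to layer 6 in motor cortex, but prefrontal findings are not consistent among laboratories. They include mainly layer 6 corticothalamic labeling (a line listed as GN209) and layer 5a labeling with dense accumbens axons and no layer 6 (GN220). My own suspicion is that the gene marks other cell classes in higher-order cortex. An atlas-based key could thus teach the wrong pathway.

The instructor should note her founder and examine two or three brains first, injected in both deep prefrontal and motor cortex. She should immunostain the reporter and define the layers with calbindin (2/3), Ctip2 (5b and 6) and FoxP2 (6). The essential step is to count cells in and above layer 6 and view both accumbens and mediodorsal thalamus. An empty target is informative only with about 100 labeled cells or more.

If layer 6 and thalamus carry most of the label, she can mount the thirty sets. If layer 5 and accumbens do, she should make them from FoxP2-Cre mice checked in the same manner.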